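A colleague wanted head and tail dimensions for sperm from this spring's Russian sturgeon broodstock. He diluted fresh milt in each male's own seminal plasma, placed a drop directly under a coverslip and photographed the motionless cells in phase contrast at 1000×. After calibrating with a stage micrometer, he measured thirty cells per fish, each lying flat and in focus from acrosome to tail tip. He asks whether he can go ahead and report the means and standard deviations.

Yes, he can summarize the measurements as planned. The concern with sperm dimensions in this species arises when smears are stained with Diff-Quik or plain eosin for bright field. Those stains can swell the head, and exposures brief enough to avoid swelling leave the tail poorly defined. In that setting, Spermac is the better choice because it shows the tail while preserving the head's shape.

His cells went under the coverslip in their own seminal plasma, and the contrast came from the optics. They never met a dye, so staining cannot have enlarged them. He could also follow every measured tail to its end, which means he already has both dimensions from the same cells. Unstained cells are, in fact, a reference against which stained heads are checked, and there is no reason to repeat the work with a staining kit.

He should calculate the mean and standard deviation for each male, describe the mounting medium and optics, and state whether he counted the acrosome with the head and the midpiece with the tail.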